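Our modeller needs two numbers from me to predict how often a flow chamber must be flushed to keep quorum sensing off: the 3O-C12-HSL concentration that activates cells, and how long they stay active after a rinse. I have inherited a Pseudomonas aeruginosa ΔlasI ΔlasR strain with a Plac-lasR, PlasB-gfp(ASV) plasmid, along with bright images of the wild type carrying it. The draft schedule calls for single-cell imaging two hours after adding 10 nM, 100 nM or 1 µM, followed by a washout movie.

The double mutant's only lasR sits behind a lac promoter, which can yield no detectable receptor activity in this species. Those bright wild-type cells have their own copy and cannot vouch for the cassette. I could mistake a missing receptor for a high threshold and recommend too little flushing.

I will use ΔlasI with chromosomal lasR intact. Since the cassette works for some labs and fails for others, I will also give both mutants solvent or 1 µM signal for six hours, accepting the double mutant only if it responds.

For the threshold, I need log-spaced doses from 1 nM to at least 10 µM, a confirmed plateau, and extra points around the midpoint. I will image for six hours or longer, since low doses respond late, and record growth throughout.

For shutoff, I will move induced cells into nutrient-free, signal-free buffer and fit F(t) = A·exp(−kt) + background. The half-life, ln(2)/k, could be around six hours. The model must include GFP loss at k plus the growth rate, or leftover fluorescence will count as continuing activity.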